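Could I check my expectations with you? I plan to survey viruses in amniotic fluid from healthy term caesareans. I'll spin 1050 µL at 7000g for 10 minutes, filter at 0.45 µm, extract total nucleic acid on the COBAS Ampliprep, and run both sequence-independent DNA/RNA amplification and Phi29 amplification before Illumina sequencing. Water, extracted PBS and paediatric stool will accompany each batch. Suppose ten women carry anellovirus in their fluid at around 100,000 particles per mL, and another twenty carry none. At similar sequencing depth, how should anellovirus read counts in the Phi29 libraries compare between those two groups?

Anelloviruses are about 30 nm across, so they should stay in the supernatant and pass the filter easily. Each positive sample starts with roughly 100,000 genomes. Even if only a tenth survive processing and a tenth of the eluate enters the reaction, that leaves about a thousand templates. These are small, single-stranded DNA circles, which Phi29 amplifies especially well by rolling circle, so they should compete effectively with residual human DNA.

Could the stool blur the comparison? Children often shed anelloviruses, and index misassignment could put some of those reads into negative libraries. That usually involves a fraction of a percent of the source reads, though, and your water and PBS would show the background level. It is unlikely to approach the signal from a thousand preferentially amplified circles.

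Amplification will be uneven, so counts will vary widely among carriers and won't measure load precisely. Still, the groups should separate clearly: the ten carriers should give abundant anellovirus reads, plausibly thousands or more, and the other twenty should give none or a trace.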